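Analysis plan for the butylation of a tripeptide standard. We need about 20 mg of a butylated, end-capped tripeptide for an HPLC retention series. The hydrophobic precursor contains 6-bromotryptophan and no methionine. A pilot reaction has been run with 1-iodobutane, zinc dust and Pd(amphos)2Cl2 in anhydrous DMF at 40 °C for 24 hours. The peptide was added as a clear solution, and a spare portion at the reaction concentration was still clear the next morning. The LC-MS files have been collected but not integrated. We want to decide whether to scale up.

We will evaluate the pilot as run and keep neat DMF for the larger batch. The solvent needs changing when a hydrophobic peptide dissolves poorly in DMF, as pentapeptides can. Such couplings tend to stall and lose bromine, and a DMF-rich mixture with DMSO is then the better start. Our tripeptide stays dissolved at the working concentration, so that reason for adding DMSO is absent.

1. We will integrate product, starting bromide and debrominated peptide separately at 220 nm. The last lies 78 Da below the bromine-79 starting material.
2. We will divide each area by the sum of the three. Disappearance of bromide alone would count debromination as success.
3. We will scale up if product reaches roughly 80–90% and debromination stays under 10%. If the pilot falls well short, we will check the dryness of the zinc and solvent before adding reagents.
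4. We will run the larger batch at the same concentration, centrifuge it and purify by reversed-phase HPLC. NMR will confirm purity before we report an isolated yield.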